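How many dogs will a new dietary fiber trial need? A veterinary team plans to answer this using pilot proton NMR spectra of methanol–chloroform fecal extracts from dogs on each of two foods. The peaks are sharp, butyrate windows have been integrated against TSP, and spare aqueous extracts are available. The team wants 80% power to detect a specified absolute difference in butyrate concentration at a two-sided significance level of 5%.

Most people would put the pilot standard deviation σ into N ≈ 16σ²/Δ², giving dogs per group for difference Δ. However, these extracts can retain broad background beneath sharp peaks. Each apparent concentration is M = C + B, where C is butyrate and B is background area in concentration units. Therefore,

Var(M) = Var(C) + Var(B) + 2Cov(C,B).

Independent background inflates N, while food-dependent background introduces bias that extra dogs cannot fix.

If equally scaled baselines separate at 1–5 ppm, remove B first. Preferably, pass samples through 3 kDa filters, prerinsed ten times, at 14,000 × g for 30 minutes at 4 °C.

Alternatively, filter matched aliquots for each food. Because background varies slowly, nearby minima approximate it, so each phased, unfiltered spectrum y becomes z(f) = y(f) − min[y within f ± W]. Minima lie in noise troughs, so also subtract the mean of z's signal-free first sixteenth. Tune one shared W against the filtrates, beginning at 175 Hz, and discard the widened water region.

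Reintegrate, then recalculate σ and N. Since accuracy is unconfirmed, repeat at nearby widths and check butyrate by standard addition.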